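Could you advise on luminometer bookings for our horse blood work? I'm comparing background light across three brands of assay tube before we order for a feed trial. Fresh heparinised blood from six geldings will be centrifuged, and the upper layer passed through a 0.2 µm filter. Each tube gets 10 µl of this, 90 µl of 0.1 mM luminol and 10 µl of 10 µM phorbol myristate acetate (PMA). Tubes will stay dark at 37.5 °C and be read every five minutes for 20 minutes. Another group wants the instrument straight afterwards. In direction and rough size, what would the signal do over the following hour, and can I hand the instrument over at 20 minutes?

A luminometer counts photons, whatever produces them, so forecasting the signal means working out what in the tube can make light. Luminol glows when it is oxidised. PMA does not oxidise it directly. Instead, it switches on an enzyme system in living cells, chiefly neutrophils, which then produce the oxidants. With those cells present, you could get a large burst lasting well beyond 20 minutes.

The next step is to follow the cells through your preparation. Centrifuging leaves plasma on top, with most white cells below it. Any stragglers are around 10 µm across, and even platelets are far too large for a 0.2 µm filter. What reaches the tube is therefore cell-free plasma. Your final PMA concentration, about 0.9 µM, would be ample for neutrophils, but it has none to stimulate.

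Could something dissolved in the plasma produce a late rise? A little haemoglobin from damaged red cells, or peroxidase released from white cells, could pass through the filter and help oxidise luminol. Both need a supply of peroxide to give much light, however, and you are adding none. Plasma also contains antioxidants that damp the reaction. These traces might make one gelding's baseline differ slightly from another's, but they should not build into a burst.

That leaves detector noise, slow spontaneous oxidation of luminol and the tubes themselves. Some plastics glow faintly after exposure to room light, and this fades in the dark. Warming to 37.5 °C may also shift the first readings, but such a small volume settles within minutes. Your five-minute readings will cover that settling, and differences between brands are exactly what you want to measure.

Expect the signal to stay near background over the following hour, flat or drifting slightly down, with no severalfold rise. I am confident of this because the filter removes the cells that respond to PMA. You can hand the instrument over at 20 minutes.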